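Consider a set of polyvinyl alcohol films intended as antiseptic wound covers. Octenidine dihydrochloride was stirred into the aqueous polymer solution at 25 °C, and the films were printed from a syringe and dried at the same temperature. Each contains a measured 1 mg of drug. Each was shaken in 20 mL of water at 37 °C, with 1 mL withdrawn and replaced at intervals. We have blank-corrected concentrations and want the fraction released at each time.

Drug appears in a sample only after it has left the film and dissolved. Concentration therefore tracks release by the film as long as the liquid stays well below saturation. For a load M in a volume V, concentration cannot exceed M/V. Keeping this within a third of the solubility S gives V ≥ 3M/S.

S must describe the drug as it exists after manufacture. Melt processing near 220 °C can sharply reduce octenidine's water solubility, which would call for measuring S on heated drug and starting with 2 wt% Tween 20. These films were made at 25 °C, so the purchased salt's solubility applies. The condition requires 3 × 1 mg / 20 mL, or 0.15 mg/mL, which that salt comfortably exceeds. The water data can be used as they are.

At sample n, the vessel holds a dissolved mass CₙV. Each earlier sample of volume v removed vCᵢ, and its replacement added no drug. Adding these amounts and dividing by the load gives

released fraction = (CₙV + vΣCᵢ)/M,

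where the sum covers earlier samples only. Substitute V = 20 mL, v = 1 mL and M = 1 mg, and plot the fraction against time.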